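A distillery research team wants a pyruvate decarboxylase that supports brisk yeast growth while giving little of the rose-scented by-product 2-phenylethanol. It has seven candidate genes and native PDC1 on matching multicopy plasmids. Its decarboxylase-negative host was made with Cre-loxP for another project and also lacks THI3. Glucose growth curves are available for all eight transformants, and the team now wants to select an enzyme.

Question 1. What must be measured before these curves can be ranked?

The team needs the wild-type parent's growth rate, measured alongside PDC1 and empty-vector transformants in the same medium. With µ as the exponential slope of ln(OD) against time, recovery equals µ(PDC1)/µ(parent). Matching PDC1 alone proves little, because an impaired host can flatten even tenfold differences in activity.

Question 2. Suppose recovery is very low and the candidates grow alike. Is restoring THI3 enough?

It may not be, since marker recycling could also have rearranged chromosomes. The team should start again from its healthy production yeast and keep THI3. Using Cas9, it should delete PDC5, PDC6 and, because aroma matters, ARO10. PDC1 goes last, followed by maintenance on ethanol and glycerol and curing of the guide plasmids.

Question 3. How is the enzyme then selected?

After confirming better recovery, the team retests all seven and measures ethanol and aromatic alcohols, since a slower grower may give cleaner spirit. The order may shift at low copy number, so finalists need checking at the intended dosage.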